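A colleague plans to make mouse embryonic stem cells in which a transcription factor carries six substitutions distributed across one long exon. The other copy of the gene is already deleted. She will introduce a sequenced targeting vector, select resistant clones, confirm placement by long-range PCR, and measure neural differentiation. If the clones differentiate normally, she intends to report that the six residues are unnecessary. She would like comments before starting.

The plan needs one more step before differentiation begins. She should sequence the complete targeted allele's coding regions, including the whole altered exon, from genomic DNA of each clone she will use, and check all six positions against the vector. Drug resistance and a band of the right length locate the cassette. The vector sequence confirms the starting material. None of these shows which substitutions a clone kept.

The precedent is in budding yeast, where a *CDC24* fragment bearing dispersed mutations can correctly replace a deletion marker in a heterozygous diploid, yet the haploids lack one or both of the two substitutions closest to the 5′ end. This is known for a single fragment design and does not establish that mouse cells behave alike. It does show that correct placement can coexist with an incomplete allele.

Her proposed claim depends on exactly that distinction, since normal differentiation says nothing about a residue that stayed wild type. I recommend keeping the targeting strategy and taking forward the clones whose own sequence contains all six changes.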